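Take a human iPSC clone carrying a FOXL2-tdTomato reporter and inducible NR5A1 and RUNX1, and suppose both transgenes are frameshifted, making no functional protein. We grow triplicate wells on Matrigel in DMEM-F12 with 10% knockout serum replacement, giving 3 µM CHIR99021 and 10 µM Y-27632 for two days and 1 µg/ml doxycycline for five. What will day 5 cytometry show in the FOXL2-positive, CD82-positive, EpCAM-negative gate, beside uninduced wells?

Let's follow the red signal from its source. Doxycycline switches on the transgenes, but their transcripts are either degraded or translated into useless products. Our tdTomato depends on the endogenous FOXL2 locus, so transgene transcription alone cannot make it.

Could the medium supply another route? Two days of CHIR99021 pushes cells towards primitive streak and mesoderm, so many may lose EpCAM and some may display CD82. To enter our gate, though, they must also activate FOXL2 and accumulate mature tdTomato by day 5. Without the two factors, few should, and uninduced wells receiving the same medium have the same opportunity.

Next we harvest, leaving detached cells behind and carrying some dying, autofluorescent ones into the cytometer. Could doxycycline skew this? It can stress mitochondria and is weakly fluorescent, but at 1 µg/ml it is unlikely to make cells both convincingly red and CD82-positive. Live-singlet gating removes most such stray events.

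We should therefore see a nearly empty gate, roughly 1% or less depending on its boundaries, with doxycycline-treated and uninduced wells essentially alike. Both may contain plenty of EpCAM-negative cells, but neither should show a distinct granulosa-like population.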